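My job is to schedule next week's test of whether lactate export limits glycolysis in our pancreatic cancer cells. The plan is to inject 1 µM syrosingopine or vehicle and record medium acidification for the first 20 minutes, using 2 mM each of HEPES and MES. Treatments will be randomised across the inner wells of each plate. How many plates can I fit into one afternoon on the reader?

Edge effects would be the standard objection, but randomised inner wells deal with those.

What bothers me is that we would measure just after a disturbance and draw conclusions about the steady state. When removal is slowed, outflow drops at once, then creeps back as the stock upstream grows. A short window may catch only the drop.

The stock here is cytoplasmic lactate. I could record less acid leaving and declare glycolysis export-limited, when it is running as before and the cells are simply filling up. Running longer brings its own trouble, since lightly buffered medium turns acidic, pulls intracellular pH down and slows glycolysis directly.

Lactate build-up can make up for most of a partial transporter block, although not every lab finds recovery, so the booking must let me see whether ours recover. That means one plate per overnight slot of about 16 hours, with early readings included. I'll match density, volume and starting pH, sum the pH changes multiplied by buffering capacity, and verify against endpoint lactate.

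I'll also book the microscope to track intracellular pH and measure permeability by washout of 30 mM lactate. I'll only call export limiting if the slope after the lag falls in step with permeability while intracellular pH holds.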